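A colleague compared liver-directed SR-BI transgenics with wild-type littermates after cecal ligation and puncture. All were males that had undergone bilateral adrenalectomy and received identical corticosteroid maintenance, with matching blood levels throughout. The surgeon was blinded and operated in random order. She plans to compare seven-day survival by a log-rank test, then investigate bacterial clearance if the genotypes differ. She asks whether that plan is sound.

Compare the survival curves directly, as she proposes. Extra steroid and vehicle arms are needed in each genotype when such mice rely on their own adrenals, because hepatic SR-BI overexpression can deplete adrenal cholesterol and blunt corticosterone output during sepsis. Her animals have no adrenals and share the same hormone exposure, so unequal adrenal reserve cannot separate the groups. She should plot Kaplan-Meier curves, run the log-rank test and report the survival difference with its confidence interval. If the genotypes differ, bacterial clearance is a reasonable next question.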